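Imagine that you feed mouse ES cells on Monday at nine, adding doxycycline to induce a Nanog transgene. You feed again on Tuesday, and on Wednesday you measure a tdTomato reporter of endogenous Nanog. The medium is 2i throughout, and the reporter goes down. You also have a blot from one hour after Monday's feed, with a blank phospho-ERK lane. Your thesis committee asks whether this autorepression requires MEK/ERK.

Notice that the blot describes hour one of a 48-hour experiment. In 2i, that lane should be blank. From around hour eight, however, CHIR99021 allows phospho-ERK to recover despite 1 µM PD0325901, whether or not you induced NANOG. You sampled before the trouble starts.

To answer your committee, use PD by itself in serum/LIF. There, phospho-ERK remains low between daily feeds, and the autorepression that survives 2i is lost. Other groups have had mixed results, so verify both points yourselves.

Give cells two passages in serum/LIF with each drug separately, both together, or neither. Collect lysates 1, 4, 8, 12, 16, and 24 hours after Monday's and Tuesday's feeds, and probe phospho-ERK and total ERK with PD and 2i side by side. Check that doxycycline works in every medium. Then take one minus the induced-to-uninduced ratio of background-subtracted medians, across at least three biological replicates.

If repression remains where the band returns and disappears where it stays absent, tell them that the evidence supports a requirement for MEK/ERK.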